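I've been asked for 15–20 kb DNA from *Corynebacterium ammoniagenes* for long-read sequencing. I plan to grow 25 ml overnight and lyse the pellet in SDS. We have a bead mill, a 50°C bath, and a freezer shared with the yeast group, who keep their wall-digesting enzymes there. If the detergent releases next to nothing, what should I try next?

My instinct is to cross off the yeast enzymes because their substrate is missing. But that judges a preparation by its advertised activity, and a partly purified product brings along others that may attack quite different materials.

Zymolyase contains protease as well as glucanase. In *C. glutamicum*, which has no yeast glucan either, it releases roughly 20 kb DNA when combined with detergents, perhaps because the protease weakens the envelope. Detergents alone fail there, and physical lysis leaves 2–8 kb pieces. Going straight to the mill could cost me the length I need.

The evidence is from one isolate of another species, so I'll run a pilot. Each pellet gets 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, and 2% each of SDS, Triton X-100 and Tween-80. One tube gets 30 units of Zymolyase 100T and another gets none. Both spend 30 minutes at 50°C and 3 hours at 37°C before gentle phenol–chloroform extraction. If the enzyme helps, its tube should turn viscous and give more long DNA on a pulsed-field gel.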